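How far would you trust a drug to do only what you bought it for? Capsaicin is used to silence the sensory nerves around blood vessels. The peptide it releases also shuts down nitric oxide production in the vessel lining, so dilation lost through that route gets counted as neural.

Or take bafilomycin, used to trap proteins in lysosomes by halting their digestion. Prolonged exposure can hold a protein back in the Golgi, probably because the same acid pump works there, and so disguise its true destination. Each tool alters something beside its target, and the result absorbs the alteration. This brings me to your proposal.

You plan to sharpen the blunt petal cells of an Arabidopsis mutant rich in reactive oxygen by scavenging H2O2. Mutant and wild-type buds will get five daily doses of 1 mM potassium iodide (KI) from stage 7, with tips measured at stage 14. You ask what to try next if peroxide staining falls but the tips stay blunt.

KI is your tool, and superoxide sits beside its target, as the lining sits beside the nerves. If it rose, it might offset the benefit of removing peroxide, and you could wrongly declare peroxide irrelevant.

Repeated KI can indeed raise the superoxide signal in mature petals. We don't know why, and other labs' findings vary, so look in both genotypes. Stain sibling petals for 30 minutes with 40 µM dihydroethidium or 10 µM CM-H2DCFDA, anticipating brighter dihydroethidium after KI. If you see that, you haven't tested peroxide loss alone. You could then add the superoxide scavenger n-propyl gallate in increasing doses and remeasure the tips, though this remedy is untried. Stop when dihydroethidium matches mock, because scavenging superoxide can itself widen them.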